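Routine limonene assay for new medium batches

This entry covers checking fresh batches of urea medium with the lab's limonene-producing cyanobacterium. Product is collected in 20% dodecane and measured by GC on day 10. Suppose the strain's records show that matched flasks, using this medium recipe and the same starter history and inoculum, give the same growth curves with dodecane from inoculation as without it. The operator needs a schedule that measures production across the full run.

A total obtained by automatically postponing the overlay would miss limonene lost during the first three days. That postponement is useful where early solvent suppresses growth, as it does in dilute Cyanothece PCC 7425 newly transferred from nitrate to urea. Here the matched flasks grow equally well with and without dodecane, leaving no growth penalty to avoid.

1. Prepare the starter and inoculum as recorded, because the evidence of tolerance applies to those conditions.
2. Add 20% (v/v) dodecane at inoculation, so that trapping covers the entire run.
3. Follow the established urea feeds and track OD750, so that a poorly growing batch can be recognized.
4. On day 10, multiply the limonene concentration in the overlay by the overlay volume and divide by culture volume. Normalizing to cell number could mask a batch that supports less growth.
5. Revisit immediate, 72-hour and absent overlays when the strain, recipe, solvent or inoculum changes, since tolerance may change too.

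For the assay as described, overlay on day zero.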